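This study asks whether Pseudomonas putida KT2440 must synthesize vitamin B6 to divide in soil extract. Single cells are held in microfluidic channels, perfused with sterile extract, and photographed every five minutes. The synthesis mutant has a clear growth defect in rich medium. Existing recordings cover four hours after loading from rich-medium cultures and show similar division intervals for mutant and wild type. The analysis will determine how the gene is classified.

The primary comparison will use new recordings of cells pre-grown with limiting B6. Perfusion replaces the surrounding liquid but leaves enzyme-bound cofactor, which can sustain several normal divisions. A defect in rich medium does not demonstrate depletion relative to the demands of soil extract.

After confirming auxotrophy in defined medium, we will choose a B6 concentration that restricts yield without reducing viability. The design will cross strain, limiting or ample preculture in that medium, and extract with or without B6. The perfused dose will have its own titration.

We will count successive divisions per lineage from trapping, plot division interval against generation, and extend imaging to detect late arrest. Loading success will be scored separately.

Arrest restricted to depleted mutants and prevented by B6 will be classified as a probable synthesis requirement. Failed rescue will prompt checks for starvation injury, poor delivery, or a role for a pathway intermediate, the last by comparing early and late pathway mutants. Dispensability will require depleted mutants to match wild type for many generations. Carryover is untested in this system, and imaging can only infer it.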